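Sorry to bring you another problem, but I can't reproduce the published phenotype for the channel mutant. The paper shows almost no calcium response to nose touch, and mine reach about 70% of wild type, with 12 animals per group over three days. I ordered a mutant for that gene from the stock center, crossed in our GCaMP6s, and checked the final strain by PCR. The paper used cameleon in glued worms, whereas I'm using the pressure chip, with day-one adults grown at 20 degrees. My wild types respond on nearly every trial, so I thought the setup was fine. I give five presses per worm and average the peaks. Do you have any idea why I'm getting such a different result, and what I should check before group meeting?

My best bet is that the assays differ, so both results could be right. I'd check these in order:

- The chip may press harder than the paper's probe, recruiting other channels. Run a pressure series down to where wild types respond half the time.
- GCaMP6s is more sensitive than cameleon and can saturate, making weak responses look nearly normal. Gentler presses help here too.
- Your allele may retain function. Compare it with the paper's today, since PCR only confirms the one you ordered. A promoter allele can disrupt behavior without acting as a null in your neuron, so if yours is one, image a true null alongside it.
- Averaging five presses can hide a defect if wild types habituate. Replot first presses alone.

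Before group meeting, do the allele check, the replot and a blind behavioral nose-touch test. Defective behavior points toward your imaging conditions, provided your allele is the paper's or a known null. If it stays unresolved, request the authors' strain and try glued worms.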